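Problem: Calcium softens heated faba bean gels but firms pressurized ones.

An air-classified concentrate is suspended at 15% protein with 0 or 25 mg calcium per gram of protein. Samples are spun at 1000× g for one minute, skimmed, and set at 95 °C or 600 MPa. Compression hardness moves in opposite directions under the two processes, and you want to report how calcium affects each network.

Hardness is usually read as network strength, but voids lower it too. Calcium can weakly gel the suspension, holding bubbles through that spin. Heat then merges them, whereas pressure shrinks them.

Photograph cross-sections of all four treatments and measure storage modulus in the linear range at 1 rad/s. Suspect defects where hardness falls, modulus holds and voids enlarge, although this does not exclude coarse aggregation. If both measurements fall without voids, weakening is plausible. If both rise, reinforcement is supported.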